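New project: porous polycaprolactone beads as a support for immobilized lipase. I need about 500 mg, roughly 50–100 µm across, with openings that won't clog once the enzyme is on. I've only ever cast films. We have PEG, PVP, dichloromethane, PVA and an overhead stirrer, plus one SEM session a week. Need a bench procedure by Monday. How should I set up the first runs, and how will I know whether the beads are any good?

Start with three emulsion batches, varying PEG as the pore former.

1. Dissolve 500 mg polycaprolactone with 125, 250 or 500 mg PEG (ideally 4–8 kDa) in 5 mL dichloromethane.
2. Pour into 100 mL of 1% PVA at 600 rpm in a hood. Check droplets microscopically after five minutes, stirring faster if oversized.
3. Stir overnight, wash repeatedly for a day, wet-sieve to 50–100 µm and dry unheated.

Image surfaces and freeze-fractured beads from all three in one SEM session. Look for connected openings of 0.1 µm or more, since lipase is only about 5 nm. If surfaces are sealed, substitute PVP and compare 100 and 225 mL baths, since slow hardening may let it escape without leaving pores. PLGA/PVP pores peak near 2–2.5% oil to water, though polycaprolactone may differ.

Prewet with ethanol, rinse, load lipase and compare p-nitrophenyl butyrate activity over five reuses against PEG-free beads. Repeat the winner to reach 500 mg. Check weight loss too, because lipases can digest polycaprolactone.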